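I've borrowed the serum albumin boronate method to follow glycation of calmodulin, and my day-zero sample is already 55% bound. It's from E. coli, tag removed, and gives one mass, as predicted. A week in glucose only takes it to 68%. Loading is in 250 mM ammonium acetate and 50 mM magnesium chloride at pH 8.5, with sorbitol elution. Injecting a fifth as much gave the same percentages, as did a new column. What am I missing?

Most likely your loading buffer is making calmodulin bind by something other than sugar. The single correct mass argues against prior modification, and you've excluded overloading and a bad column. There are two good candidates:

1. Both the magnesium and the 250 mM ammonium acetate can promote nonspecific binding of a very acidic protein, possibly by screening its repulsion from the negatively charged boronate. Try loading in 100 mM ammonium acetate at pH 8.5 with no magnesium.

2. Calcium carried through purification or present in your salts may be exposing calmodulin's hydrophobic patches, which could bind the phenyl ligand as they do phenyl Sepharose. Add 2 mM EGTA to the sample and buffers.

First, run both samples in the lower salt buffer, with and without EGTA. The best concentration depends on the protein, so lower the ammonium acetate only as far as runs stay repeatable, aiming to bring day zero near zero. Elute with 400 mM sorbitol in that same buffer, since less can leave protein behind, and confirm that more releases nothing further. Day-seven binding will probably fall too, so check by MS that little glycated protein flows through. Desalt the incubated samples, since free glucose competes.

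Many sorbitol eluents omit magnesium, so release can look sugar-specific. To check yours, load day-zero protein as before and run your elution buffer with only the sorbitol omitted. Release would show that the buffer change is responsible.

If the background persists, follow the 162 Da additions by intact MS, which suits calmodulin well. Don't subtract the 55% and call it 13% glycation, as the two kinds of binding needn't be additive.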